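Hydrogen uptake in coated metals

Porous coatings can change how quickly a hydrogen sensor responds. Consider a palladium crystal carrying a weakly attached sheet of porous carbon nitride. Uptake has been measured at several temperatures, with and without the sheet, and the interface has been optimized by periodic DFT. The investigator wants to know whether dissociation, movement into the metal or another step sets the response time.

The usual approach is to calculate one energy profile with the coating frozen, but this prevents lifting over adsorbates and assumes a lateral alignment nobody has measured. Alignment can shift a barrier under a film by something like 0.7 eV. Evidence across materials is thin, so determine the size for your own system.

Prepare two profiles from the same optimized interface. Allow the coating complete freedom in the first. For the second, hold each coating atom at its original x and y and let its height adjust. Hydrogen and the upper palladium layers relax throughout. These profiles represent a sliding sheet and an anchored one, and neither necessarily has the higher barriers.

Locate transition states with nudged elastic bands, including passage into and out of the pores, and repeat for uncoated palladium. Obtain rate constants from k = (k_BT/h) exp(−ΔG‡/k_BT), adding site area and pressure factors. Solve each profile's kinetics separately, then scale paired forward and reverse constants to find which steps govern uptake. Report a range wherever the predictions differ.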